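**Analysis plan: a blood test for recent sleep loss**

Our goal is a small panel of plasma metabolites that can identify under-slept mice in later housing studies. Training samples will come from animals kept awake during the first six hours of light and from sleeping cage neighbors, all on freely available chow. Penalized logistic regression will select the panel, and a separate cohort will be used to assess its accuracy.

An accurate classifier could merely be detecting hunger or recent meals. Before training, we will therefore measure food consumed, excluding spillage, and weight against same-hour baselines. Losses near 5% are possible, but laboratories' findings conflict, so each site must check.

Weight loss will trigger an additional fasted group, with matched loss and confirmed sleep, because pair-feeding leaves expenditure unequal. Only metabolites separating deprived mice from both fed and fasted sleepers will then enter the panel.

Increased eating will trigger matched rations or food withdrawal from both groups. Weighing will continue, since eating more cannot exclude a deficit.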